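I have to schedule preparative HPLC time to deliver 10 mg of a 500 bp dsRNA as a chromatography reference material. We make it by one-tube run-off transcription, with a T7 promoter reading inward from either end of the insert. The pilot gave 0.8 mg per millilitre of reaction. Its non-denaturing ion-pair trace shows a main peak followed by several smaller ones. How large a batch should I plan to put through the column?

Settle the template first, because it determines both batch size and column load. Inward-reading promoters cost you most, probably through polymerase interference. An outward-reading pair should supply around three to seven times as much duplex. Your late peaks may be multimers, which run-off transcription favours.

Clone two directly repeated targets around a pair of outward-facing T7 promoters separated by about 225 bp. Place three tandem terminators after each target, in the direction of its transcription. Verify both repeats and linearize in the backbone. Cutting at the target ends would keep the yield advantage but leave more apparent multimers.

Run a pilot with 250 fmol in 20 µL for two hours at 37°C. Apply DNase and RNase T1, which removes the variable terminator tails, and purify. Calculate micrograms as A260 × 46.5 × dilution factor × volume in mL.

Your batch volume is 10 mg divided by the product of yield (mg per mL of reaction), full-length peak fraction and column recovery. The evidence is narrow and multimer identity is inferred, so compare old and new traces before booking.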